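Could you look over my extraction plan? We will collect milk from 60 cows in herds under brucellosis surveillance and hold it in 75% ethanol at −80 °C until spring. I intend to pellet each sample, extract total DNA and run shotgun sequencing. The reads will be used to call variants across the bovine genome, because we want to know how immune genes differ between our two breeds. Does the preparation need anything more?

Total DNA extraction suits your project. Milk calls for a different preparation when the target is a scarce bacterium such as Brucella, whose few reads can be buried under those of the cow. Host DNA depletion is then worth using, and it remains an option after ethanol storage. Your variants, however, are in the bovine genome. Depletion lyses animal cells and digests their DNA, so it would destroy the material you need.

1. Given the herds' status, handle the milk under appropriate containment until it is inactivated.
2. Pellet the cells and remove the ethanol, since carryover can interfere with later enzyme reactions.
3. Extract total DNA with your usual kit, taking a blank through each batch to reveal contamination.
4. Check that yield and fragment length meet the needs of your library kit.
5. Sequence to the depth your variant calling requires, and map to the bovine reference.

Every usable cow read contributes to your breed comparison, so go ahead as planned.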